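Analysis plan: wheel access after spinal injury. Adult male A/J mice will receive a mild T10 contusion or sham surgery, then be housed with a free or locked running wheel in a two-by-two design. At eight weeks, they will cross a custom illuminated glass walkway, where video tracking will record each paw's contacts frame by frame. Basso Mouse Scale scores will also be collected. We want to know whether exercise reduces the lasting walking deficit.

**Outcomes.** The primary outcome will be girdle support, calculated as 100 × frames with only the forepaw pair or only the hindpaw pair down / frames analyzed. The percentage of frames with all four paws down will be secondary. Each animal will contribute its mean over at least three uninterrupted passes.

**Rationale.** Step-order regularity is only about half of its maximum in intact A/J mice, and their paw placement is also abnormal. A mild injury may barely move either measure, leaving exercise no visible deficit to reverse. Both will therefore be exploratory, as will stride length.

**Comparisons.** We will fit injury, wheel access and their interaction, with the interaction testing whether exercise changes the deficit. Tests will be two-sided, and improvement will mean a smaller gap from the matching A/J shams. We will repeat the model with speed included, since slow walking increases multi-paw contact.

**Validation.** Evidence for these outcomes is limited and comes from CatWalk, so a sham-versus-injury pilot on our walkway will precede enrollment. Unchanged gait alongside persistently reduced Basso scores will be reported as possible insensitivity of the readout.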